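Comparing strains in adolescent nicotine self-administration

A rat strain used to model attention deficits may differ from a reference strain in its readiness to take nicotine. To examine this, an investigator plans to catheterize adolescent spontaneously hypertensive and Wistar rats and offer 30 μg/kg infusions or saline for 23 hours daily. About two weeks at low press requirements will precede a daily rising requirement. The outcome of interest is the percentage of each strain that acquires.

The result depends on when lever preference is assessed. Hypertensive rats meet the criteria less often at low requirements. However, some rats take considerable nicotine without discriminating and then prefer the active lever during escalation. Including them narrows the strain gap until it is no longer clear, a change that discarding all early failures would conceal.

A workable design begins by specifying a substantial-intake cutoff and an escalation scoring window. Early acquisition is judged over the latest three consecutive sessions: the average active-to-inactive ratio must be at least 2:1, and mean infusions must exceed the upper 95% confidence limit of the saline mean. That limit is also a starting point for the cutoff. Passing rats advance, accompanied by high-intake rats that fail only discrimination. The latter become late acquirers, and contribute demand data, on reaching 2:1.

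The enlarged count is not necessarily truer, because retesting failures can only increase it. Hypertensive rats also take less nicotine at low requirements when all animals are included, whatever their classification. The report should therefore give the strain gap under both counts, accompanied by intake for all animals.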